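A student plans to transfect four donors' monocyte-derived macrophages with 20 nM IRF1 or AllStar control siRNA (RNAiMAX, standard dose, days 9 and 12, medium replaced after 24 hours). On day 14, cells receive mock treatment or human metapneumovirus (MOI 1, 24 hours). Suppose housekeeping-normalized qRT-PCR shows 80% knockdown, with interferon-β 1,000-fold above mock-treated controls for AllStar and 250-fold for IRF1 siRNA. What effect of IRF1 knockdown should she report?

The detail that stands out is that primary macrophages receive two rounds of lipid transfection before infection. Transfection can stress these cells, and damaged cells might make less interferon-β, so it is reasonable to ask whether toxicity could mimic an effect of losing IRF1.

To do so, it would have to fall much more heavily on the IRF1 siRNA cells. However, the AllStar cells receive the same lipid, the same siRNA concentration and the same schedule, so any general harm is already included in the comparison. The conditions are also moderate, with 20 nM siRNA, a standard RNAiMAX dose and fresh medium after 24 hours. Normalizing to a housekeeping transcript means that simply having fewer cells would not lower the result, and the 1,000-fold induction in the AllStar group shows that twice-transfected macrophages still respond vigorously. Transfection toxicity is therefore not a credible explanation for the difference.

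The calculation is then straightforward. Taking both values against the mock-treated control baseline, 250 divided by 1,000 is 0.25, so the knockdown cells reach one quarter of the control response. She should calculate this ratio within each donor, show all four pairs, and do the paired statistics on ΔCt values, since donors can differ widely in overall responsiveness.

She should report that an 80% knockdown of IRF1 mRNA reduced human metapneumovirus-induced interferon-β mRNA about fourfold, or by 75%, relative to AllStar control siRNA at 24 hours after infection. This supports the conclusion that IRF1 is needed for full interferon-β induction in these macrophages. The remaining 250-fold induction is compatible with residual IRF1 and with the contribution of other transcription factors, such as IRF3.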